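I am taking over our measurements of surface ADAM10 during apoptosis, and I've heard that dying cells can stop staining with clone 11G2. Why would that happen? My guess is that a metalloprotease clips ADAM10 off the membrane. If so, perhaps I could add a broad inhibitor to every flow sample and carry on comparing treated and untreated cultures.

The effect is real, but my guess is wrong. In CEM cells given staurosporine, practically the whole apoptotic population turns 11G2-negative in about three hours, while non-apoptotic cells keep staining and ADAM10-dependent CD43 shedding rises. Metalloprotease cleavage is not the cause, and neither GM6001 nor marimastat protects the signal.

The actual reason is unsettled. Exposed phosphatidylserine might draw the disintegrin domain against the membrane and bury the site that 11G2 binds. Alternatively, ADAM10 might cut CD43 early and then be internalized or released in vesicles. Both would look identical with this antibody, so any claim about abundance needs a measurement that bypasses its epitope.

I'll put annexin V and an active caspase-3 probe in every panel, since viability dye overlooks early apoptosis. For healthy cells negative for both, I can use 11G2 normally.

For apoptotic CEM cells in staurosporine, I'll plan on losing the signal. With another cell type or inducer, I'll first compare annexin V-positive and annexin V-negative cells that exclude the dye, and stay with 11G2 if staining is maintained.

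Wherever it fades, I'll stain a sister aliquot with a knockout-validated antibody recognizing an extracellular epitope beyond the disintegrin domain. Both antibodies must go on intact cells before fixation or permeabilization. Each gets its own ratio of (apoptotic signal − apoptotic background) / (live signal − live background).

Should only the 11G2 ratio sink, masking gains support, and I'll try the second antibody as a still unproven replacement. Should both sink, I'll suspect departure from the surface, though both sites could be buried. I'll then try sorting intact cells by annexin V, biotinylating equal numbers at the surface on ice, pulling down with streptavidin and blotting for mature ADAM10. With a reduced apoptotic band I'll report protein loss, and with an unchanged band I'll report only lost staining.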